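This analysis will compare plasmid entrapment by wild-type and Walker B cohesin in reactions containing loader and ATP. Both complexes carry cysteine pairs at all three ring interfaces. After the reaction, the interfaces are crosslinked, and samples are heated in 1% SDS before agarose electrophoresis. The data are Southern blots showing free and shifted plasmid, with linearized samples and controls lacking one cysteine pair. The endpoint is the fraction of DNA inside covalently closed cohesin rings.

We will divide ring-dependent shifted DNA by total lane DNA and compare the proteins directly. Counted bands must disappear upon linearization and when a cysteine pair is missing.

In native pull-downs washed cold, blocked hydrolysis leaves DNA enclosed between loader and Smc3, and a warm salt incubation is needed to remove it. That enclosure depends on folded proteins and noncovalent contacts. Our samples have been heated in SDS, so it cannot retain DNA on these gels. No additional incubation is needed, and we will report entrapment within the crosslinked ring as usual.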